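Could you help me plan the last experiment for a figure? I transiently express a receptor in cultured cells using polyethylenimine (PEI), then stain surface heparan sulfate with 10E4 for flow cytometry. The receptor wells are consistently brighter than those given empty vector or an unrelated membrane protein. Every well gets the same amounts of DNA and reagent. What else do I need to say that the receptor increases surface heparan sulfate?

You need to see the increase without PEI. This reagent drives heparan sulfate proteoglycans into cells, so your controls may be depleted. A receptor that merely slows that loss would outshine both, even at identical doses.

Deliver all three plasmids with Lipofectamine as your primary comparison, with a parallel PEI set and untreated cells. Harvest together without trypsin. First compare each empty vector with untreated cells. If the lipid also changes staining, switch to electroporation or stable inducible expression. Confirm similar surface receptor levels across reagents with a probe that does not bind heparan sulfate.

For each reagent, calculate R = receptor / empty vector from background-subtracted medians. Estimate log(R with PEI) − log(R with lipid), with a confidence interval across independent transfections.

Your claim is supported if the receptor raises staining with both reagents and exceeds untreated cells. A PEI-only rise toward the untreated level suggests protection and should be reported as PEI-dependent. Evidence for such protection is limited to one protein in one cell line, so let these wells decide your case.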